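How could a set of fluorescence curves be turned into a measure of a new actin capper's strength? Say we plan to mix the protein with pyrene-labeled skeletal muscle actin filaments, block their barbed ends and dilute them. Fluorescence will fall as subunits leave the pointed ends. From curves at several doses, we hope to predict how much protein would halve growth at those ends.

Pyrene fluorescence tracks polymer mass. With N free pointed ends, monomer concentration G and capper dose c, its slope is proportional to

N × [k_on(c) × G − k_off(c)],

where k_on and k_off are the effective constants for subunit addition and loss.

Dilution lowers G, so loss dominates. Fitting exponential decays gives D(c) = decay rate(c) / decay rate(0). Nothing in the equation requires addition to respond at the same dose, so D cannot supply the prediction.

The distinction matters on purified skeletal muscle actin, where human SH3BGRL and SH3BGRL-3 inhibit growth at roughly 1/100 to 1/250 of the dose that slows loss. For tropomodulin-3, the doses match. Only measurement will place a new protein.

We therefore make addition dominate. Incubate the candidate with 0.8 µM filamentous actin and 8 nM barbed-end capping protein, then add 2 µM monomers, 8% labeled, in polymerization buffer. Calculate E(c) = initial slope(c) / initial slope(0) at 0.01, 0.1 and 1 times D's midpoint, with 0.2 µM tropomodulin-3 as a positive control.

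If E reaches one half near the full dose, use one midpoint. If it falls much earlier, titrate fully, report both, and predict growth from E.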